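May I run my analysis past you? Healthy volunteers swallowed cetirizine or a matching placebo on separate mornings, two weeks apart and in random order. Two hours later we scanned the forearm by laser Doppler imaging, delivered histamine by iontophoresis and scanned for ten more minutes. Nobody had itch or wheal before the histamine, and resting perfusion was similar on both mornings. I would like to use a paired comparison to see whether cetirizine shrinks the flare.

Your paired comparison is appropriate. Extra controls become necessary when a pretreatment is injected into the test skin, where it can cause flare without any itch or wheal. Intradermal saline at 100 µl can produce some 3 cm², and including 1 mg of furosemide can double it. Reports on this are inconsistent, so check it yourself if you ever inject. Your volunteers swallowed their treatment, which leaves no injection flare to separate out.

1. For each visit, take the mean of the resting scan's pixels and add two standard deviations to obtain the threshold.
2. Convert the contiguous pixels above threshold around the histamine site into an area.
3. Use one summary chosen in advance, such as peak area, and calculate cetirizine minus placebo for each volunteer.
4. Report the mean difference and its confidence interval, with a paired t test if the differences are reasonably normal. Analyse itch and wheal separately.

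You can read a smaller area after cetirizine as suppression of the histamine flare.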